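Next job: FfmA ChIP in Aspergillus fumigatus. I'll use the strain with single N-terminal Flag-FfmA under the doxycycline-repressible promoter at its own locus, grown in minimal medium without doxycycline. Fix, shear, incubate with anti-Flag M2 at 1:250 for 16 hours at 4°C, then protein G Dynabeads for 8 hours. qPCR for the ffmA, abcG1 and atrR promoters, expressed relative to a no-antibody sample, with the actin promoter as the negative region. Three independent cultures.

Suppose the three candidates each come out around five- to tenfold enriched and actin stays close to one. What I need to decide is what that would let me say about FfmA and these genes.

A no-antibody sample measures sticking to the beads, so it leaves open whether M2 pulls down chromatin independently of FfmA. Your actin result helps considerably here. General antibody stickiness, or a preference for open, active promoters, should raise actin too. To explain your pattern, cross-reactivity would have to favour all three candidates by fivefold or more while sparing actin. That is unlikely, although an untagged strain processed with M2 would test it directly.

The engineered promoter matters more to the wording. Without doxycycline, FfmA is expressed, but not necessarily at its native level, and substantial overexpression could increase occupancy at weak sites. That would not undo the enrichment, but it limits extrapolation to wild type. At ffmA itself, check where your primers sit. The native upstream sequence has been replaced or displaced by the cassette, so binding to any retained portion is binding to DNA that no longer drives the gene normally.

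With that result, you could reasonably say that Flag-FfmA associates selectively with the tested ffmA, abcG1 and atrR upstream regions in this strain in minimal medium. That makes abcG1 and atrR good candidate direct targets and, provided the amplicon is native sequence, suggests possible autoregulation. It would not establish activation or repression, or that FfmA contacts DNA itself, since crosslinking also captures recruitment through partners. To link occupancy to regulation, measure abcG1 and atrR transcripts soon after doxycycline depletion, alongside a doxycycline-treated parent. Testing autoregulation would need the native promoter or a reporter.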